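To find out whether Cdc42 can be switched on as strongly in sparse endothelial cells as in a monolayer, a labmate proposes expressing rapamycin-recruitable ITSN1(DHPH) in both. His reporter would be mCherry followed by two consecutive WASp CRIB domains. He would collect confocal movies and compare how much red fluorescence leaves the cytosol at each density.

I would start with one WASp CRIB fused to dimericTomato. In HeLa cells carrying such an activator, the consecutive pair occupies the membrane before stimulation, leaving less to relocate. The dimer partly prevents that and gives about twice a lone domain's response.

The effect is not established in endothelial cells, so if he wants to keep his pair, he should image it at rest with and without the activator construct. A rim that needs the activator suggests real Cdc42 activity. If the rim appears regardless, he should mutate both domains to abolish Cdc42 binding. A rim that survives means off-target binding, and the pair should go. One that vanishes points to Cdc42 or a related GTPase. With no rim, or one due to GTPase binding, the pair is usable provided it responds well to Cdc42 activation and not to Rac activation.

For the density comparison, he should build the dimer, give 100 nM rapamycin for about five minutes, exclude shape changes with a membrane marker, and compare background-corrected cytosolic loss, 100 × (1 − after/before).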